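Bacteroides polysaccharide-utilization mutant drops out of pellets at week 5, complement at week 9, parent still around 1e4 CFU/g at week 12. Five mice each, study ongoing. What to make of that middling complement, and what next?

So far you have partial rescue of shedding, but the complement could still match the parent inside the gut. A strain can persist there through weeks of negative pellets, so dropout times can exaggerate a defect and understate rescue. Whether your Bacteroides does this needs checking directly.

Keep all the mice to a common endpoint, and meanwhile enrich or run strain-specific qPCR on negative pellets and freeze isolates. Take a final pellet, then separately weigh and anaerobically plate contents of the proximal small intestine, ileum, cecum and colon, plus mucosa. Compare loads and the fraction positive by segment, noting detection limits, and confirm colonies from pellet-negative mice. Judge rescue separately for shedding, load and location, remembering that a nonsignificant difference with five mice doesn't prove equivalence.

I wouldn't trust the shedding ranking yet either. At 1e4 CFU/g the parent is barely holding on for a Bacteroides, so modest differences near your detection limit could shift dropout by weeks. If each group shares one cage, it could also be a cage effect. Plot each mouse's log counts and compare rates of decline.

If the complement consistently falls short, the likeliest cause depends on the construct. A replicating plasmid is readily lost without selection, and plating on its antibiotic would then make surviving cells invisible. Plate on a medium that selects for the strain alone, including at necropsy, and patch colonies for the plasmid marker. If it's being lost, move to a single-copy integrating vector such as pNBU2.

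With an integrated copy, suspect the wrong expression level or a polar effect on downstream genes. Compare all three strains on the target polysaccharide as sole carbon source, with glucose as a control, and run RT-qPCR on the gene and its downstream neighbor. Poor rescue only on the polysaccharide points to expression or polarity, calling for the native promoter or a clean in-frame deletion. If both engineered strains lag on glucose, or rescue is complete in vitro but poor in the gut segments, sequence all three for secondary mutations.

If rescue remains doubtful, I'd repair the gene at its native locus and compete tagged mutant and repaired strains 1:1 against the parent, across several cages, again ending with segment counts. That controls for mouse variation and should give an answer within a few weeks. Check that the diet supplies the polysaccharide, if it is a dietary one, and use antibiotic pretreatment or gnotobiotic mice if the parent again sits this low.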